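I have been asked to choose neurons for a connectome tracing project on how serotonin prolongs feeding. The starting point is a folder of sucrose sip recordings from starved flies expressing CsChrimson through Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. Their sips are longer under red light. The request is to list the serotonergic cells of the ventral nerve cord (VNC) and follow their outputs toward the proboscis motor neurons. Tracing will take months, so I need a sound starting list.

My list must cover everything the light activated. This flip-out can also label a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells sit where sugar-responsive neurons do, so tracing only the cord could miss the responsible circuit. I will count effector-positive cells in serotonin-stained brains from several flies of this genotype. Meanwhile, the longer sips belong to VNC, SEL and PLP cells together, and all three stay listed. I will narrow to the cord only if the effect survives verified removal of brain expression.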